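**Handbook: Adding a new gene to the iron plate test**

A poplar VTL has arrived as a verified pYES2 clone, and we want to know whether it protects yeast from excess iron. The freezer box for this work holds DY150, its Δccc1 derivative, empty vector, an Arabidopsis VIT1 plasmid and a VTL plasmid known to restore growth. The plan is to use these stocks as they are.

Freezer stocks need reconsidering when the mutant is from BY4741, where an active VTL can appear inactive. This box holds DY150, the preferred background, so follow the plan.

1. Introduce each of the four plasmids separately into the mutant, and empty vector into the parent. Matching hosts make the comparison fair, and the known VTL checks sensitivity.
2. Spot a fivefold dilution series on synthetic galactose agar without uracil, both unsupplemented and with 5 mM FeSO4. Galactose induces expression, while omitting uracil maintains the plasmid.
3. Read the controls first. All strains should grow on unsupplemented agar, and iron should inhibit the empty-vector mutant while sparing the positives. Adjust the dose if needed, since poor separation obscures rescue.
4. Compare the poplar clone with the empty-vector mutant, because protection is often incomplete. Better growth supports iron clearance from the cytosol without proving vacuolar uptake.
5. If it fails, reduce the iron and examine protein levels and location, as either can limit rescue. Failure in yeast leaves its role in poplar open.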